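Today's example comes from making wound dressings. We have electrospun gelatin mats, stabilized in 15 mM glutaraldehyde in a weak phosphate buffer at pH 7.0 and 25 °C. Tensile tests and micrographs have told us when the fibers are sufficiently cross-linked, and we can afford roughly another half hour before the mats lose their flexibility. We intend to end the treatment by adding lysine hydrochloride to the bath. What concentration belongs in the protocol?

Many of you will vote for the largest excess. Remember, though, that this reagent delivers chloride mole for mole, and added salt seems to hold the reaction back. Under conditions like ours, expect color to form fastest somewhere near 50 mM, while 200 mM may trail even 20 mM. That guidance has a narrow basis, so we find our own optimum.

First, bring the lysine stock to pH 7.0. Set up replicate tubes at 20, 50, 100, 150 and 200 mM, with the same glutaraldehyde, buffer, background salt and temperature as the bath. Watch that the pH stays put, and leave out the mats, which scatter light.

Second, and do not skip this, prepare 50 mM lysine hydrochloride with 150 mM sodium chloride. It has the amine of the moderate dose and the chloride of the highest. If its curve sinks toward the highest dose's curve, salt is part of the explanation, whether through chloride itself or ionic strength.

Third, measure absorbance at 437 nm, subtracting the baseline, every five minutes for half an hour and again at one hour and 24 hours.

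Fourth, call the late absorbance on which the high doses agree A∞, and calculate X(t) = A(t)/A∞. Never divide a curve by its own endpoint, or an incomplete reaction will look finished.

Fifth, select the greatest X within the time the mats tolerate, counting both cross-linking and quenching. Agreement the next day tells you nothing about speed. Even a good dose may reach only about three quarters in 30 minutes, so allow for some further cross-linking and wash afterward.

Finally, return to the mats and confirm that their stiffness and fiber shape stop changing. For a dressing, toxicity matters, so measure residual aldehyde directly. Some adducts have no color, and the direct assay takes precedence in any disagreement.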